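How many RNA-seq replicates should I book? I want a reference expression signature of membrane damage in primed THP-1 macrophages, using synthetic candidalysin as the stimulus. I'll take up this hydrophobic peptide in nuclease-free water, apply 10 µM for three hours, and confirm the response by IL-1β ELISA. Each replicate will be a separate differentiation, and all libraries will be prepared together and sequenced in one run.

Best answer: Sequencing batch effects are the usual concern, but your single preparation and run largely cover those.

What affects your count is that a poorly wetted material goes straight into water. Such material can persist as clumps, which deliver less active substance and give scavenging cells a second stimulus. Replication can't remove a stimulus present in every treated sample.

Water stocks of candidalysin can consist mostly of microparticles, with reduced activity. Your signature could thus understate membrane damage and include genes responding to engulfment. The ELISA wouldn't warn you, since the particles can probably release IL-1β themselves through NLRP3. Not every lab finds this, so check before booking.

Start from dry peptide and make a 1 mM stock in neat DMSO. Titrate from 0.1 to 10 µM at 1% final DMSO, with matched vehicle and a tolerance check, reading LDH as well as IL-1β. Look for a rising response around 1 µM or lower. View that working dilution at 200× next to vehicle, and proceed only if microparticles are absent. Then run that condition on three differentiations as a pilot, and use their expression variance to set the final number.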